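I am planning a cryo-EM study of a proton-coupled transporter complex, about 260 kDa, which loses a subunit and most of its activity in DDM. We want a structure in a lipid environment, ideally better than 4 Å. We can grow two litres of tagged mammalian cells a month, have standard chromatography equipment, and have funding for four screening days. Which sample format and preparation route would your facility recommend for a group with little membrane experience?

I'd start with native nanodiscs extracted directly with a copolymer. This avoids detergent, needs only standard equipment, and gives a realistic chance of beating 4 Å at 260 kDa.

- Using membranes from about 200 ml of culture, compare SMA, DIBMA and one newer polymer at 1 to 2.5% for two hours, in 150 mM NaCl at pH 7.5 to 8. Avoid acidic buffers and divalent cations, which precipitate SMA.
- Include GDN and LMNG with CHS in that screen, since either may preserve what DDM strips away.
- Choose by subunit retention and a symmetrical size exclusion peak. Tagging the labile subunit selects for intact complexes.
- Scale up to two litres, dilute the polymer below about 0.5% before overnight affinity binding, and finish on Superose 6.
- Check by negative stain, then freeze at roughly 1 to 3 mg/ml, or use thin carbon supports if yield is low.

Spend one screening day comparing preparations, two optimising grids, and one collecting a pilot dataset. Budget separately for full collection.

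If a mild detergent performs better, purify in that and reconstitute into MSP or saposin nanodiscs. Cell-derived vesicles are the fallback if every extraction fails, or if you need a proton gradient, but processing is much harder. Discs cannot report transport, so check ligand binding in them and measure activity in vesicles.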